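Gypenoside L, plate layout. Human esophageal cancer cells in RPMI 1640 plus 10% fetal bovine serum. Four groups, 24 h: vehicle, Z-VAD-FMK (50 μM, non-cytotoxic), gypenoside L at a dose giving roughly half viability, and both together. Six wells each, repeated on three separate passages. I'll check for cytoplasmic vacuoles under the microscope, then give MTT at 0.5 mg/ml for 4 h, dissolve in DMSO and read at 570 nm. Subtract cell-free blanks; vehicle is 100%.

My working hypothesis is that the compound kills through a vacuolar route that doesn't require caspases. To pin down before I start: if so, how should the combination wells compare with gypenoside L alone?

If caspases aren't needed for the killing, blocking them should leave it intact. My first question is whether I could get the same result simply because Z-VAD-FMK failed, since being non-toxic doesn't show that it works. To hide a caspase-dependent death, it would have to leave substantial caspase activity. It is cell-permeable and irreversible, however, and 50 μM is normally ample over 24 hours in serum-containing medium, so outright failure seems unlikely. Adding it an hour early and showing that it blocks PARP cleavage after a known apoptotic stimulus would document its activity in these cells.

I also consider that MTT measures reducing activity, so cells saved from death but still metabolically impaired could look unrescued. That would matter if the combination wells held many more intact cells at the same absorbance. A difference that large should be visible during the planned microscopy, so I would note attachment and cell density along with the vacuoles.

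If the hypothesis is right, I expect the combination wells to read about the same as gypenoside L alone, roughly 50% of vehicle, with vacuoles just as evident, while Z-VAD-FMK alone stays near 100%. Slightly lower viability in the combination would also fit, because caspase inhibition can favour other death routes. A reproducible recovery towards vehicle would instead indicate a caspase contribution. The layout suits the question, and a lack of rescue would support caspase independence, although it wouldn't by itself show that the vacuoles cause the death.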